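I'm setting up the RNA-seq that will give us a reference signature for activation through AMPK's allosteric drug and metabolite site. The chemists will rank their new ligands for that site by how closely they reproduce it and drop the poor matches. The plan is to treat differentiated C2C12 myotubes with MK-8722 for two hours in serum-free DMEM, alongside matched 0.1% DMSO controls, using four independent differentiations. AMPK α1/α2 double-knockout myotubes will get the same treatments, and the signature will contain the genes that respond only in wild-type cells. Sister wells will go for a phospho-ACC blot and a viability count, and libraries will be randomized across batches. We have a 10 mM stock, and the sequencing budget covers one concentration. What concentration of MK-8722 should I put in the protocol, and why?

MK-8722 activates purified AMPK complexes at roughly nanomolar to tens of nanomolar concentrations, with the β2 complexes important in muscle toward the weaker end. Intact myotubes will need more, but your serum-free medium has no albumin to bind the compound. I would expect substantial activation at a few hundred nanomolar and a strong response around 1 µM. Going much lower risks a thin signature after only two hours, weighted toward β1 complexes.

The convenient choice is 10 µM, since that is your stock diluted to 0.1% DMSO, and the knockout might seem to make it safe. It does remove genes that respond independently of AMPK. However, if excess compound disturbed mitochondria or calcium handling, it could activate AMPK through AMP or CaMKK2. The resulting expression changes would vanish in the knockout and enter your signature, although they did not arise at the drug site. So could responses that need both AMPK and a second target. I don't know that MK-8722 does this at 10 µM in your cells, but the risk grows with dose while the benefit levels off.

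Your sister wells would not settle the matter. ACC is phosphorylated however AMPK is activated, and that signal tends to saturate early, while cells can remain fully viable through two hours of mild energy stress. Every control could look right, and the chemists could then drop a cleaner ligand for failing to reproduce the reference compound's side effects. Serum withdrawal and solvent worry me much less, because the matched vehicle wells share both, and your replication and randomization cover batch effects.

I would put 1 µM in the protocol. Dilute the stock to 1 mM in DMSO and add that at 1:1,000, keeping the vehicle at 0.1%. I am fairly confident this will give strong activation mainly through the intended site, though the exact optimum is uncertain. Read your planned phospho-ACC blot before making the libraries, so that you spend the sequencing budget only once you have seen a clear rise over vehicle.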